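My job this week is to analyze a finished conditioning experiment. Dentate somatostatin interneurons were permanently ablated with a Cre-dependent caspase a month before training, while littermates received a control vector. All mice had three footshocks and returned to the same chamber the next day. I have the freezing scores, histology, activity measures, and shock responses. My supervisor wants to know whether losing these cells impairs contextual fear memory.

Scores like these arise when mice learn in one session and retrieve in another. They can mislead if cells are silenced during shocks but working at test, because retrieval may need the silenced state. Evidence for that is mixed, so I'd check it with any reversible manipulation.

Here the cells were gone on both days, leaving no training state to restore. I'll confirm the ablation, check movement and shock responses, and compare percent freezing between groups as usual. Lower freezing would support impaired memory, without identifying which stage failed.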